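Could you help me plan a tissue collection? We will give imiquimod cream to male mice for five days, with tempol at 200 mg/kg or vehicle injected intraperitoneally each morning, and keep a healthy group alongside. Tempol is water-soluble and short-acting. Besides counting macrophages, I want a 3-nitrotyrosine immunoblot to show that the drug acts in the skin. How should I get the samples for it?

People usually worry first about background bands with this antibody, but your healthy group will show how much signal is there without disease. I would think harder about pairing a treatment that comes and goes with a disease that runs all day. Whenever a system keeps changing after an intervention, groups that separate early can converge before anyone looks. Natural killer cells in mixed blood cultures do this: low oxygen depresses their granule release on day three, yet by day seven it matches controls, although their killing is still impaired.

Your blot can likewise lose its difference while the biological consequences remain. Nitrated proteins probably turn over quickly, with inflammation making more once tempol has cleared. Skin taken the morning after the last dose would then suggest that the drug never acted there.

In this model, the signal is down within 30 minutes of an injection and back at diseased levels a day later, even though daily dosing reduces macrophage influx. So add a final injection 30 minutes before euthanasia, using a separate cohort if that could disturb your other readouts. Treat vehicle mice identically, match the time since cream application, and stagger the injections. Snap-freeze the skin at once, homogenize in 2% SDS with protease inhibitors, load about 50 µg, and quantify whole lanes against GAPDH.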